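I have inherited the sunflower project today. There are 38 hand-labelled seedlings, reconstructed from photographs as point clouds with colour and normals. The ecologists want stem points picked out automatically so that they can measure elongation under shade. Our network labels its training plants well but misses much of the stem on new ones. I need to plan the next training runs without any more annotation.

These clouds come from laborious hand labelling, so there are few, and the network can probably memorise their positions. Camera-sized jitter would barely disturb that. I will scale plants to unit height and add fresh, unclipped Gaussian noise to training coordinates at each load, keeping the original colours and normals. I will try σ = 0, 0.02, 0.04, 0.08 and 0.12, going higher if validation stem F1 keeps rising, even when the seedlings become unrecognisable. Support for this is thin, so I will confirm a plateau value on untouched, noise-free sunflowers.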